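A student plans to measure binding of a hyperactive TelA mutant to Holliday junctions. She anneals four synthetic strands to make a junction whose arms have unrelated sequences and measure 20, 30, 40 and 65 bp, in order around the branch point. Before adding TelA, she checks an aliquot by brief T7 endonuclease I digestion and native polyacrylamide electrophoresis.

1. What must she check first? She must check the junction's origin and sequence. Those made by hyperactive TelA at inverted repeats can yield mainly single arms, even when the centre is asymmetric.
2. Does that apply here? No. Her annealed junction has four unrelated arms, so the usual cleavage of two opposing strands applies.
3. Which bands should she expect? She should add neighbouring arms. One cutting direction gives about 50 and 105 bp, and the other gives about 70 and 85 bp. These products support correct assembly.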